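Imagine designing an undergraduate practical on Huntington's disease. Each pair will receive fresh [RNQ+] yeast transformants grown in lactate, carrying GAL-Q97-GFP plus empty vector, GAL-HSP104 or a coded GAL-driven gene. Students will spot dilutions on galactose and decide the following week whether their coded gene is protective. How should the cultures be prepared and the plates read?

A spot fills evenly when many deposited cells grow, and looks speckled when few do. Straight from lactate, few grow even with Hsp104, so students would mistake suppression for failure. After overnight galactose, suppressor cultures fill their spots while inactive ones still fail.

Growth therefore depends on both gene and preculture, and isolating the gene's effect requires a vector control with the same preculture. That holds for speckles too, which should be counted against it.

Hence, preinduce everything overnight in 2% galactose, spot equal-density tenfold dilutions, and score growth beyond the vector's as protection.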